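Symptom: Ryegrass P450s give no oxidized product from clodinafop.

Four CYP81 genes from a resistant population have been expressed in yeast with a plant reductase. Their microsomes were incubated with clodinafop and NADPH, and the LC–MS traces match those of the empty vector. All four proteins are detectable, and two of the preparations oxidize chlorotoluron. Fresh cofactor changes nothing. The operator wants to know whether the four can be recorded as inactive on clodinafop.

Possible cause: The assay format may be concealing activity. Some P450s give no detectable clodinafop or pinoxaden product as microsomes, yet make small amounts in living yeast. Longer exposure might explain this, but the idea is untested. Neither detectable protein nor chlorotoluron turnover excludes the problem.

Remedy: Feed whole cells before recording a negative.

1. Induce high-density cultures of all four strains, including the two that did nothing with chlorotoluron. Grow empty-vector yeast identically.
2. Add a strain expressing a known clodinafop oxidizer, if one is available. Each format needs its own positive control on this substrate.
3. Incubate every culture with clodinafop for 24 hours.
4. Spin out the cells and compare the supernatants by LC–MS. Search for minor oxidation products above the empty-vector background, and check their accurate mass and fragmentation.
5. Test the microsomal format with that same positive control beside the candidates. After cold bead lysis, spin at 10,000 × g and then pellet the membranes at 100,000 × g. Combine 250 µg protein, 200 µM clodinafop and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5. Include empty-vector and NADPH-free reactions.
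6. Allow up to 120 minutes at 28 °C, add one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and analyze 5 µL. A real product must exceed background and depend on NADPH.

Interpretation: Confirmed product in either format establishes activity, although cultures cannot supply a specific activity. If both are blank and the clodinafop control worked, record "no activity detected" and state which format was validated. Without a working control, leave the result provisional.

Related fault: Nicosulfuron can behave in reverse, giving product in microsomes and none in cultures. Test it first in NADPH-supplemented microsomes, with maize CYP81A9 as the reference.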